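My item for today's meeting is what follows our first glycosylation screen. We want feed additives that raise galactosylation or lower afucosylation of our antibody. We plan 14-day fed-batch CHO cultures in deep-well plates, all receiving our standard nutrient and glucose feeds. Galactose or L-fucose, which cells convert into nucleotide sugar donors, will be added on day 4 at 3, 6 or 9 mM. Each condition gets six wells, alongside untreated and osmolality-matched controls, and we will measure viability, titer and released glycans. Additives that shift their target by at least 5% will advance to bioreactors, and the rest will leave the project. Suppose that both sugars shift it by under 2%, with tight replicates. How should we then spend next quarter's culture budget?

Tight replicates and shifts below 2% would seem to say that both sugars should leave the project. Before accepting that, I want to know whether the screen gave them a fair chance to act.

Noise is a poor explanation with six consistent wells, and osmolality is controlled. Day 4 precedes most antibody production, so previously secreted material should not mask much. Afucosylation might already be near its floor, but the untreated glycans will show that without further work.

What about getting the sugars into cells? Every well receives glucose, typically maintained at tens of millimolar in fed-batch culture, although I do not have our actual values. I know galactose shares glucose transporters and competes poorly for them. Fucose uptake is less clear to me, and I would not assume the same competition, but its salvage also depends on external supply. A single addition of at most 9 mM must then last ten days through consumption, dilution and rising cell density. Our three doses span only a threefold range, so they could all be below the useful exposure.

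That possibility survives the controls, since nothing we measure shows that either donor pool rose. Alternatively, the donors may rise perfectly well while Golgi transport or transferase activity limits the glycans. Both explanations predict the same flat, precise result, but only the second justifies abandoning sugar feeding alone. I think inadequate delivery is a substantial risk for galactose and a less certain one for fucose.

Bioreactors would be an expensive way to settle this, while screening replacements could discard two cheap, workable additives. I will propose spending the first part of the budget on one more plate run, comparing the original doses with repeated feeding up to roughly 50 mM, with glucose kept low but sufficient and controls matched accordingly. We will measure intracellular UDP-galactose and GDP-fucose during production.

The remaining money goes to bioreactors for any sugar that then reaches 5% with acceptable viability and titer. If donors rise and glycans stay put, it goes to additives acting on the transfer step.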